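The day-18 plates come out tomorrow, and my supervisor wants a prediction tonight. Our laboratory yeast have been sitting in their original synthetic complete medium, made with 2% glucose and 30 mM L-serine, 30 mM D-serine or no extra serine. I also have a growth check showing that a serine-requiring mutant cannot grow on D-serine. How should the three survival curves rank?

I predict L-serine first, D-serine second and untreated last. The growth check makes a tie for last look reasonable, but it only tells me that D-serine cannot supply the missing nutrient. At this concentration it can still prolong survival, by a route nobody has identified. I would expect the tie at 5 mM. Since support comes from a single strain and medium, I won't guess percentages. Once the curves finish, I will compare each isomer's mean lifespan with untreated, including confidence intervals, then repeat at 5 and 10 mM to locate our threshold.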